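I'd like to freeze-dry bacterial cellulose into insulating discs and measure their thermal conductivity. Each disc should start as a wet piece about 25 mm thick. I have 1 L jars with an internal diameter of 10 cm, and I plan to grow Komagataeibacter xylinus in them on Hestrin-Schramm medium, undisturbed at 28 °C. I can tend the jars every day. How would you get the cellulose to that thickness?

Most people would first try trickling a little medium over the floating pellicle each day, since an unfed culture stops thickening within about a week. Unfortunately, even a millimetre a day submerges it. You end up with separate leaves of cellulose lying on one another, which won't serve as a solid disc.

Give the first pellicle a support that keeps it from sinking. Cut a circle of stainless steel mesh with 1 mm apertures, sterilise it, and mount it rigidly at the surface of the inoculated medium before any film develops. Cellulose anchors in this size and still peels away reasonably easily. It fails to stick to 0.18 mm mesh, and you would sacrifice more of each disc freeing it from 2 mm mesh.

When the film has formed, supply 0.1 mL per square centimetre from above each day, leaving the mesh where it is. Your surface is about 79 cm², so that means roughly 8 mL. Keep 5 cm free above the starting level, allow about a month, and peel off each disc when it reaches 25 mm.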